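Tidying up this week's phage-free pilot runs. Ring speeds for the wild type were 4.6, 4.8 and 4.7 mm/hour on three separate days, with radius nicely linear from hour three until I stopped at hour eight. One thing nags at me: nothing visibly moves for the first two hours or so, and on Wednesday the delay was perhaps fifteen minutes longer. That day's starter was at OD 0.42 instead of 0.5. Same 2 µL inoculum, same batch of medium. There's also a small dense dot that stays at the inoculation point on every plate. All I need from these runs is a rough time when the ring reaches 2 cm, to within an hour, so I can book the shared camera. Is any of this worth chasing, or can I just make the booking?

Go ahead and book, because all of this looks normal.

- The two-hour delay is the time the cells need to grow and consume enough attractant to create a gradient.
- Wednesday's starter had 16% fewer cells, about a quarter of a doubling, which would explain much of the extra fifteen minutes.
- The central dot is usual, and comes from cells that stay on the surface or get trapped in the agar and keep growing.

At 4.7 mm/hour, a 2 cm radius takes about 4.3 hours of travel, so expect it roughly six to six and a quarter hours after inoculation. Your runs already cover that radius, so you can confirm the time directly from the plots. I'd book from hour five to hour seven.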